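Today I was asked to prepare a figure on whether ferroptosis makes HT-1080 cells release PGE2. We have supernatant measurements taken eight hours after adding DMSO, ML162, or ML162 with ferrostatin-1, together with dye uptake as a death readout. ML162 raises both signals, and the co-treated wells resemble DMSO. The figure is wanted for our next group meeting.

A quick caption saying "complete rescue proves dependence" would treat DMSO as the baseline for co-treated cells. Their proper baseline is ferrostatin-1 alone, which may be lower because the compound can curb everyday prostaglandin production. Were it a quarter of DMSO, our apparent rescue would hide a fourfold induction.

I therefore need fresh plates carrying the original treatments, ferrostatin-1 alone, and cell-free medium, all with the same serum for eight hours. That last condition matters because cells stop clearing the medium's oxylipins as they die. ML162 has to exceed it, as well as DMSO, before I claim net release.

After checking that the inhibitor-only values are quantifiable, I will log the concentrations and test the ML162-by-ferrostatin-1 interaction in a two-way ANOVA. I will plot absolute levels and both fold changes with confidence intervals. I am looking for co-treatment/inhibitor near one and clearly below ML162/DMSO. Matching ratios would leave dependence unresolved.

For the meeting, I will describe the pattern and say that we have yet to exclude reduced basal production or reduced clearance.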